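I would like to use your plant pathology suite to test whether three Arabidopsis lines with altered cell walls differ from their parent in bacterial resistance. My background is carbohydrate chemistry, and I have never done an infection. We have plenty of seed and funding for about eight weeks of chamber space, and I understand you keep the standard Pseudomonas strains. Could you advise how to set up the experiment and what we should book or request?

I would syringe-infiltrate all four genotypes with Pseudomonas syringae pv. tomato DC3000 and count bacteria in the leaves after three days. Eight weeks will fit three independent runs if you sow them a week apart.

1. Book one chamber at 22°C, about 60 to 70% humidity and 10 hours of light, which keeps rosettes from bolting. Request DC3000 and a coronatine-deficient mutant as a backup, King's B plates with rifampicin, a bead mill, a 28°C incubator, and training in inoculation and waste handling. Confirm any permit requirements with us before sowing.

2. Chill the seed for three days before your booking starts. Sow 16 plants per genotype per run, randomized across trays, plus spare parents for practice. Include a susceptible control such as sid2 if your background is Col-0.

3. At four to five weeks, infiltrate three leaves of matched age per plant from underneath with a needleless syringe. Use fresh bacteria at OD600 0.0002 in 10 mM MgCl2, roughly 100,000 cells per ml, since heavy doses hide differences. Give two plants buffer alone, and inoculate at the same time of day in every run.

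4. Sample four plants per genotype once the leaves look dry. These starting counts matter because altered walls can change how much liquid a leaf takes up.

5. On day three, sample eight to ten plants per genotype. Pool three equal discs per plant, grind in MgCl2, and spot 10 µl of tenfold dilutions. Count after about two days.

6. Analyze log10 colony-forming units per square centimeter, treating each plant as one replicate and each run as a block, and compare each line with the parent using Dunnett's test. Expect to resolve differences of about half a log.

DC3000 makes coronatine, a toxin that dampens salicylic acid defenses and may hide differences in resistance. Evidence for this masking is mixed and it may not apply to your lines, so sow extra plants for the later runs and, if the first shows no difference, check by infiltrating both strains side by side.

If you suspect altered stomata or cuticles, add spray inoculation, because infiltration bypasses entry into the leaf. Photograph the plants beforehand as well, since stunted wall mutants often have defenses already switched on. Book your training for week three or four so that your first real run is not your first attempt.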